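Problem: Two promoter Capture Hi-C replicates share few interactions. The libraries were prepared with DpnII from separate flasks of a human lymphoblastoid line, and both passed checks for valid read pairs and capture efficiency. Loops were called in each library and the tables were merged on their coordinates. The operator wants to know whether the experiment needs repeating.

Most people first remake a library, but good libraries also disagree, because sparse sampling displaces peaks by several fragments. Switching callers can lift exact agreement from under 10% (ChiCMaxima) to roughly 50% (GOTHiC) without improving the loops.

Instead, calculate each call's distance to the other replicate's closest call at that bait. Rematch using a tolerance drawn from those distances, usually 20 kb even with DpnII. Agreement should rise, although individual enhancers won't be resolved. Because labs report mixed outcomes, look for shared peaks in overlaid, normalized profiles before deciding whether to repeat anything.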